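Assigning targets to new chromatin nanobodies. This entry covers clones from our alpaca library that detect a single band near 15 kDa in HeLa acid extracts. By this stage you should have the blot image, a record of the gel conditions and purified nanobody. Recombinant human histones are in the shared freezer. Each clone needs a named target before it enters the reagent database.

1. Repeat the original blot with individual histones, H2A plus H2B, and H3 plus H4, keeping per-histone amounts equal. One denatured band can conceal a dimer epitope, probably because neighboring partners refold together after transfer.
2. Compare each pair with its members. A clone requiring H2A–H2B leaves both individual lanes empty.
3. Soak single-histone strips in partner or buffer, wash, and probe. Signal only with partner supports dependence.
4. Compare complexes and subunits by ELISA before registering the target. This behavior is documented for just one nanobody, so independent confirmation matters.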